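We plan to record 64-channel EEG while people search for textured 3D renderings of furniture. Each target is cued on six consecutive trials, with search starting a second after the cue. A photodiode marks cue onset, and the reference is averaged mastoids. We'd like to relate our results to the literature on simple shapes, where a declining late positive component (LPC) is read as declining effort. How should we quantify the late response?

Best answer: Rendering lag is the usual worry with 3D displays, but your photodiode gives you the true onset.

I would think harder about carrying a component's meaning from one class of stimulus to another. Different inputs can put different waves into the same stretch of time, and a mean voltage can't tell you which you have. It goes up when a positivity grows, and also when a negativity fades.

Your renderings resemble object photographs, for which the LPC window can hold a frontocentral negative slow wave that shrinks with repetition. The evidence is limited and the cause unknown, so for renderings this is only a suspicion. If it holds, voltage will climb over your six trials, and the LPC literature will lead you to report mounting effort in people who are getting better at the task.

So establish polarity and topography before naming anything. With a 200 ms pre-cue baseline, collapse across repetitions, plot Fz, Cz and Pz separately, and map 475–700 ms. A centroparietal positivity supports ordinary LPC scoring. If you find a sustained frontocentral negativity, take each person's signed mean at Cz in that window for each repetition, and read a positive later-minus-first difference as a smaller slow wave. Score the earlier negativities separately: the N2 at Cz over 200–250 ms, and the N400 over 350–450 ms at sites chosen from the collapsed map.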